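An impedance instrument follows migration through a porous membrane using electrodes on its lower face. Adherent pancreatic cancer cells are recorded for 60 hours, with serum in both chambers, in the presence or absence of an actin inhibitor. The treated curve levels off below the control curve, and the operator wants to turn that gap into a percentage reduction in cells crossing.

Electrodes sense only attached cells. Ignoring division and death, if C cells cross and D drop off, U = C − D remain. Weaker anchoring can therefore lower the signal without reducing crossing. Rearranging gives C = U + D, so the lower chamber must be counted too.

Because impedance also reflects spreading, obtain both counts from parallel inserts under matching conditions. Multiply mean underside and floor counts per field by their respective surface areas divided by field area. Include viable floating cells in D, then compare U + D between groups.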